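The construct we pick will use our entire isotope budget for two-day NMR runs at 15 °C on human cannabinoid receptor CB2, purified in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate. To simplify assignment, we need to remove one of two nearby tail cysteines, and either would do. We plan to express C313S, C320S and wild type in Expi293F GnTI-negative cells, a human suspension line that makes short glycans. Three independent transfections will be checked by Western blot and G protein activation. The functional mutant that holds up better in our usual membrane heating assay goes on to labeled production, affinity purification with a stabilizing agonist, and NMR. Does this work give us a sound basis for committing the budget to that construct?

Replacing cysteine with serine changes a single heavy atom, and these positions lie in the tail, so gross misfolding seems unlikely. Western blots and G protein activation across three transfections should catch a serious loss of expression or function. The short glycans do not trouble me either, since screening and production use the same host.

What about the heating assay? It ranks receptors sitting in a bilayer, whereas the NMR sample must survive extraction, purification, concentration and two days in Façade-TEG. A bilayer supports the helices through lateral packing and bound lipids, which can conceal a weakness that emerges in detergent. That would matter little if both mutations lost the same thing. But cysteines just beyond a receptor's last transmembrane helix are common palmitoylation sites, and these two sit at different distances from the short helix 8 that lies along the membrane surface. They may differ in how much palmitate they carry and how much they anchor that helix. Each mutant also leaves a different cysteine available for possible crosslinking once purified and concentrated. The two could therefore look alike in membranes, or differ slightly in one direction, yet rank the other way in micelles.

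The agonist, cholesteryl hemisuccinate and low temperature all help, and both mutants might prove adequate. Still, none of those recreates a bilayer, and nothing in the selection tests the purified protein. Since either mutation serves the assignment, stability in the final sample is the main reason to choose between them, and it would first be measured after the isotopes were spent.

I would not commit the budget on this evidence alone. A misleading ranking is a real possibility, although I cannot predict which mutant it would favor. First purify small unlabeled batches of both mutants and wild type in the exact NMR mixture, including agonist. Hold them near NMR concentration for two days at 15 °C, and label the functional mutant that retains more unaggregated, active receptor.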